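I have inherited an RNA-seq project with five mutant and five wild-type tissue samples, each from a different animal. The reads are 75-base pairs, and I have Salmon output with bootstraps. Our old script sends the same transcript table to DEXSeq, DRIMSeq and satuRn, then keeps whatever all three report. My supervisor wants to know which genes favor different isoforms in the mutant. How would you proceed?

Drop the three-way vote. At five animals per group, satuRn will probably veto most real changes. Base your answer on the current diffSplice (edgeR 4.6 and limma 3.64 onward), which is far more sensitive and generally holds its false discovery rate.

1. Load the bootstraps through catchSalmon, and divide each row of counts by that transcript's overdispersion. This offsets the noise from reads matching multiple isoforms.
2. Make a DGEList including gene identifiers, then use filterByExpr, normLibSizes and glmQLFit.
3. Pass the genotype coefficient and gene identifiers to diffSplice. In topSplice, use Simes for one standout isoform or F-tests for several changing together.

If you retain the old tools, match their inputs. DEXSeq needs the divided table, and only its gene-level calls should be relied on. satuRn needs the undivided estimates, as division brings more false hits to the top. DRIMSeq overcalls either way.

These preferences derive from the developers' simulations, and not every lab agrees. Compare your dispersion plots before and after division, looking for ambiguous transcripts to rejoin the curve.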